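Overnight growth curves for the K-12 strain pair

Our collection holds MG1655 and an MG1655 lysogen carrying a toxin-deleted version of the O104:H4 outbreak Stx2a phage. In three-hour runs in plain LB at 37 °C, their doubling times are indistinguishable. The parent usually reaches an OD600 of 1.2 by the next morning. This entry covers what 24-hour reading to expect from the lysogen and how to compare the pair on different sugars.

1. Plan for a final OD of about 0.12 to 0.36. Lysogens of this phage can keep pace until early stationary phase, then crash to 10-30% of the parent's final OD, apparently through spontaneous induction. Equal doubling times therefore do not guarantee equal yields.

2. Run a pilot and measure uninduced phage release. Evidence is limited, and the toxin-deleted version probably crashes but is untested. Other Stx2a phages differ, and 933W lysogens can release no detectable phage.

3. Record all 24 hours, because an endpoint hides the peak. Report doubling time, peak OD, final OD and 1 − final/peak.

4. In every medium, run qPCR on the exponential starter and final whole culture. Calculate ΔCt = Ct(phage) − Ct(chromosome) and ΔΔCt = ΔCt(final) − ΔCt(starter). A large fold increase, 2^(−ΔΔCt), with falling OD supports induction.

5. Compare sugars in minimal medium. Defects that do not track copy increases support a separate metabolic cost.

6. Check survivors by colony PCR, since they may have lost the prophage.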